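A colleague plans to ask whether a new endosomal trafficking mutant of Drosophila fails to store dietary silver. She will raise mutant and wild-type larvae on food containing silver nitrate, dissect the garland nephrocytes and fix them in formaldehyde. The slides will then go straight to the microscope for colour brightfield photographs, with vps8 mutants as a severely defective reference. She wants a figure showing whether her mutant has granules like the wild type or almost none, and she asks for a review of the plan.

The plan needs one addition: give every sample the same brief UV exposure before photographing it. In fixed garland cells from silver-fed larvae, the inclusions can be only yellowish, so photographs taken straight away may not show the brown granules she expects. After 10 seconds of UV, wild-type cells have clear brown granules and vps8 cells have almost none. That end result is better supported than the apparent, permanent shift from yellow to brown. Reduction to metallic silver is a possible but unproven explanation.

I would revise the protocol as follows.

1. Raise each genotype from the egg on minimal medium, made with 20 g yeast in 35 ml of 1.5% agar and containing 0.005% AgNO3. Raise controls without silver.
2. Dissect garland cells from wandering third-instar larvae in PBS. Fix them for 30 minutes at room temperature in 4% formaldehyde in PBS.
3. Locate the cells in brightfield, since searching under UV would dose them unevenly.
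4. Expose each sample for 10 seconds to a 100 W mercury lamp (HBO 100) through the DAPI filter set (Zeiss 49), keeping the optics constant. Include the silver-free controls and any cells that look empty.
5. Photograph in brightfield with fixed camera settings. Several focal planes taken with a 40x/0.75 objective can be merged by focus stacking.

Before the main session, she should photograph spare wild-type cells from both diets before UV and after 10 and 20 seconds in total. UV might darken other lysosomal material, so the browning counts as silver only if the silver-free cells develop no brown granules.

Darkness is not an established measure of silver content or of mild defects. I recommend that she go ahead with the timed exposure on every slide and score the cells as having clear granules or almost none.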